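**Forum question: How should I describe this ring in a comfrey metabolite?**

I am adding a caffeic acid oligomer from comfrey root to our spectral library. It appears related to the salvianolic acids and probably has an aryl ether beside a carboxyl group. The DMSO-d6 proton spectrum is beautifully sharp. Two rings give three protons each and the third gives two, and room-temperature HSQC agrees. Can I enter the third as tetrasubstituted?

**Best answer**

Not yet, because that ring has *at least* two protons. In these acids, aromatic and oxymethine signals can flatten into the baseline while their neighbours stay sharp. Their HSQC peaks can disappear too, so the agreement proves little.

Take the hydrogen count from your high-resolution MS formula and subtract the observed C–H and exchangeable protons. Don't write off any remainder as extra hydroxyls. Also check the splittings, since a doublet of doublets near 8 and 2 Hz needs a meta partner.

If anything is unaccounted for, add a few microlitres of D2O to the same tube and rerun it. The OH and COOH peaks will vanish, but what you want to find is anything new. Count even broad singlets. If signals are still missing, acquire HSQC and HMBC warm, starting around 328 K. Methanol-d4 or acetone-d6 is the fallback.

The evidence for this remedy comes from very few compounds, so overlay your own spectra to see whether it helped. Make the library entry once the formula balances and every coupling has a partner.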